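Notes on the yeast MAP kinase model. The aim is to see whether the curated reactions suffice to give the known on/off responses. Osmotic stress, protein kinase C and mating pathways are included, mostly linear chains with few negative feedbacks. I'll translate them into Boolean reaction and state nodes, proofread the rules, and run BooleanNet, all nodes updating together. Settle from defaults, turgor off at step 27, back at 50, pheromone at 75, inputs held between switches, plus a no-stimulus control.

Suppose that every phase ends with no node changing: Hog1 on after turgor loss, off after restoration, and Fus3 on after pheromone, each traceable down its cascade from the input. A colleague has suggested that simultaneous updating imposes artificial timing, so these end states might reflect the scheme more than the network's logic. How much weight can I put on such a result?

If this result were misleading, the likeliest hidden step would be a race: simultaneous updating lets one signal arrive first and lock in a state that another order would miss. Neither proofreading nor the no-stimulus control would reveal that.

However, your end states are fixed points. If no rule changes any node when all are updated together, none changes when they are updated singly, in any order. Timing can only affect which fixed point is reached, or whether it is reached. That requires feedback capable of holding alternative states or sustaining a cycle. In mostly linear chains with held inputs, each node is ultimately dictated by its upstream neighbour, and you can trace your outputs to their inputs. Hog1 switching off again also argues against an accidental latch. A decisive race is therefore unlikely here.

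You can put considerable weight on the result as showing that the curated reactions, as translated, suffice for these on/off responses. Your colleague's objection applies to step counts, transient ordering and oscillations, none of which your conclusion uses. Random-order asynchronous runs, given time to settle, would be a cheap way to answer it, and I would expect the same end states.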